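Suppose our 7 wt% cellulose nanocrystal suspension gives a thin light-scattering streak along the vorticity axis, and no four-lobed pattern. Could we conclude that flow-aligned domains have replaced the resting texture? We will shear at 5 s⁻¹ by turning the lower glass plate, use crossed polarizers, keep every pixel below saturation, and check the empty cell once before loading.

Camera blooming is the familiar source of thin lines, but unsaturated pixels rule it out. What remains is that you will inspect a moving window in only one position. A control speaks only for the states it samples, so anything the equipment does in its other states is easily mistaken for a finding.

As your plate turns, unchecked glass enters the beam. It could supply the streak and also drown faint lobes, making you wrong both about the new alignment and about the vanished texture.

So you couldn't conclude that yet. The fixture or optics can give vorticity-axis streaks with no sample at all, crossed polarizers notwithstanding. Collect blanks at several lower-plate rotations using your measurement settings. If they show streaks that cleaning doesn't remove, mask those sectors before azimuthal analysis and describe the lobes as unresolved. If your streak is absent from every blank, survives cleaning and reloading, and follows deformation reproducibly, you can reasonably assign it to micron-scale structure.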